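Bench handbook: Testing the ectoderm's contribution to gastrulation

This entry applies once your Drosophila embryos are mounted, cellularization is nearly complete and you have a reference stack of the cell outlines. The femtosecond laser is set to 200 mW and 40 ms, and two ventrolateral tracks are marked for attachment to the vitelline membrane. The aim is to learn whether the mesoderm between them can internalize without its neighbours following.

1. Focus on the interface of epithelium and membrane, because anchors made there last through invagination. The tempting cytoplasmic plane, 2–5 μm deeper, holds initially and then releases.
2. Refocus along both tracks, because the interface curves.
3. Check kymographs across each track through all of invagination. Early stillness proves nothing, since untreated ectoderm also starts out nearly motionless.
4. If ventral movement resumes, count that side as free from then on, and correct depth first in the next embryo. Failure rates are unmeasured, so verify every specimen.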